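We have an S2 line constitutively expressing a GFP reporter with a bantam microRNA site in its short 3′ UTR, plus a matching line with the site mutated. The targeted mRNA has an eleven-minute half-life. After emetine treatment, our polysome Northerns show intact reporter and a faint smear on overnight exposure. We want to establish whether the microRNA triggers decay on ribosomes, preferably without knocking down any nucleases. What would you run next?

Shut off transcription for about one half-life before adding emetine. At present, fresh transcripts keep the intact band dominant. Letting existing molecules decay without replacement enriches fragments with the nucleases left intact.

1. Add actinomycin D to 5 µg/mL and wait eleven minutes. The intact fraction is roughly 2^(−t/half-life), so this leaves half, whereas 44 minutes would leave about 6%.
2. Without washing, add emetine to 100 µg/mL for ten minutes.
3. Lyse in hypotonic buffer with 0.2% Triton X-100 and separate the cleared extract on 15–40% sucrose.
4. Probe each end of the GFP coding region, looking for shorter polysomal species with only 3′ signal. The mutant line should give far fewer.

These timings rest mainly on one reporter, so include a five-minute interval and emetine alone, then choose the best fragment proportion with usable signal. Confirm that actinomycin D preserves the absorbance profile. Also replace emetine with harringtonine at 2 µg/mL for five minutes, which should move translated mRNA into lighter fractions. Treat fragment abundance as qualitative, since you have deliberately increased their share.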